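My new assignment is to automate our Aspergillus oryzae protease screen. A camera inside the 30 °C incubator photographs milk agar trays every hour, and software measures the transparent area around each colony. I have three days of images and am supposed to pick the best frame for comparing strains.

There may be no good frame. Early images precede much enzyme accumulation, and in later ones the mycelium can cover what it has cleared. I need digestion to continue with growth stopped.

I will grow fresh trays for 3 days at 30 °C, image them, and keep them all at 4 °C for 7 days, protected from drying. Secreted protease should slowly clear past the stalled colonies. Then I will reimage and calculate (clearing diameter − colony diameter)/2. The benefit has not been quantified, so I will overlay both images to check that clearing advanced and colonies did not.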